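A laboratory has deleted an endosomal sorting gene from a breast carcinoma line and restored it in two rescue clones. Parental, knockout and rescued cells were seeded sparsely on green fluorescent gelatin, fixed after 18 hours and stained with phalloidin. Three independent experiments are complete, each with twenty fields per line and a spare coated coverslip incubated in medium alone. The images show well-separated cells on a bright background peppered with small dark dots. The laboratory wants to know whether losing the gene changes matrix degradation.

A sorting gene can affect what a cell releases, so dots lying between the cells deserve their own measurement. Secreted protease, including protease carried on vesicles, can digest gelatin far from its source, and this activity may change much more than digestion beneath the cell. Scoring only under cells misses it. Pooling all degradation per cell understates whichever component changes more.

1. Threshold the actin image and fill holes to make a cell mask. The field area minus the mask area is the cell-free area.
2. Count dark spots blind. If you automate this, fix one threshold and size limit against manual counts, making sure small spots survive. Estimate false spots from the medium-only coverslip, since bare regions of seeded coverslips may be truly digested.
3. Assign each spot to the inside or outside of the mask. Inside spots that overlap actin puncta are plausible invadopodia.
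4. Calculate the percentage of degrading cells (100 × cells with underlying spots ÷ all cells), local activity (underlying spots ÷ degrading cells) and **distant activity (outside spots ÷ cell-free area)**.
5. Compare each readout across the three experiments. Density and incubation time must match, because distant activity is not corrected for the number of secreting cells.
6. Check for footprints by tracking live cells every 10 minutes for 16 hours on the same gelatin. Speeds on other coatings may not carry over. If the line with more distant spots is no faster, extra travel is an unlikely cause, although more active cells could still leave more footprints.
7. Before claiming secretion, run zymography and immunoblots on serum-free conditioned medium, loaded by cell count. Look for the candidate protease and CD63 at distant spots and in pelleted vesicles. Then deplete the protease and repeat all three readouts.

Crowded cultures defeat this analysis. Where spots merge, measure degraded area in each compartment. If distant spots do not exceed the blank, under-cell measures suffice. Evidence for how differently the compartments respond is limited, so let your own counts decide.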